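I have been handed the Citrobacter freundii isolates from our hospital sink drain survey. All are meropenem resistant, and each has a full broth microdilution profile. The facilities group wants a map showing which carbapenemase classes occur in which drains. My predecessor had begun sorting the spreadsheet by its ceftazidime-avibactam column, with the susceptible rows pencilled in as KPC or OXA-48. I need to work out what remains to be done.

Those labels are reasonable guesses, but I cannot map a drain as free of class B from them. An isolate making functional VIM or NDM can read susceptible, seemingly because the broth is short of zinc. Another microdilution run could just repeat the error. Nor can I apply a correction factor, since the proportion missed changes from one collection to another.

So the main job is PCR for NDM, VIM and IMP on everything, including any other species we recover. I will add KPC and OXA-48-like targets for the map.

What if a susceptible isolate is positive? Its gene could be disrupted, so I need evidence of activity before invoking zinc. I will soak 10 µg meropenem disks in suspensions with and without 5 mM EDTA for four hours, then incubate them overnight on susceptible E. coli. If meropenem is destroyed and EDTA restores at least 5 mm of zone, I have a working metalloenzyme. Otherwise I will sequence, looking for a damaged gene or a masking serine carbapenemase.

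The zinc explanation rests on few isolates. I can check it in my active producers with controlled, replicate MICs, with and without 0.07–0.17 mM added zinc sulfate.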